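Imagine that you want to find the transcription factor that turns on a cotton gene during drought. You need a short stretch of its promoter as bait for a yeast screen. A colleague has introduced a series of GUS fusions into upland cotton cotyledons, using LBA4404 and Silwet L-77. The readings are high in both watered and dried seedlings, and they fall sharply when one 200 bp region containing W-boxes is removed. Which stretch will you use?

Pick that region now, and you could spend months isolating proteins that respond to infection. Both LBA4404 and Silwet increase wound-responsive transcription, and W-boxes are common targets of that response. Even the watered plants were stressed, which may have concealed the real drought element.

Why would anyone use LBA4404, then? It offers roughly a tenfold advantage over GV3101 and a fourfold advantage over EHA105, so it is where you start when you can barely see a signal. Treat those factors as provisional until you have checked your own promoter.

Here you have signal to spare. Repeat the series in EHA105, replacing Silwet with 0.01% Tween 20. Use at least three seedlings per construct and watering treatment, and subtract the matching promoterless background. Next, quantify the wound marker GhWRKY40 against GhUBQ7 in watered seedlings, inoculated versus untreated, as 2^(−ΔΔCt). Expect some induction to remain, because EHA105 is a compromise.

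Now look for the deletion that shrinks the difference between dried and watered plants. The stretch it removes is your candidate bait.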